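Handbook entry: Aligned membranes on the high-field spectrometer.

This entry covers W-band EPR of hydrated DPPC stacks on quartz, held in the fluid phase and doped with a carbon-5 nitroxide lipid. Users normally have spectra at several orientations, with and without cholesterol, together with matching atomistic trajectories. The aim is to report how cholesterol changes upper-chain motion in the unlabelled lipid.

1. Fit host order and time separately, because cholesterol typically orders simulated upper chains without appreciably changing their time. With u the unit cross product of the sn-2 carbon-5 C–H bonds, fit ⟨P2(u(0)·u(t))⟩, through its plateau, to S² + (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)].
2. Report order S and time wτ1 + (1 − w)τ2 directly. Borrowing the probe's roughly twofold slowdown exaggerates the change, while fixed-diffusion cone models predict a false speed-up.
3. Verify host times by NMR relaxation, because laboratories disagree on this behaviour.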